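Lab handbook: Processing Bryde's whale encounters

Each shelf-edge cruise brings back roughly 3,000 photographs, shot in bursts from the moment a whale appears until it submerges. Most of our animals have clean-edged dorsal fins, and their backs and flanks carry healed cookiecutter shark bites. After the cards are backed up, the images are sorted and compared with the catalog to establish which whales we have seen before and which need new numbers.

1. **Keep every frame with readable detail, including angled, distant, and finless shots.** Healed bites are hollows that can show better obliquely. Requiring a broadside fin discards them and risks numbering one whale twice. Keep clear shots of unmarked whales too.
2. **Sort by surfacing and animal, then pick each body region's best image per side and angle.** Different angles may reveal different scars.
3. **Grade body marks on focus plus contrast only.** These govern legibility. From best to worst, focus scores 1, 4, or 9, and contrast 1, 3, or 9. Totals of 2–4 are excellent, 5–7 good, 10 fair, and 12 upward poor.
4. **Grade fins separately.** Add angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed). Even a flawless oblique shot totals 12, or poor, so this grade must never eliminate scar pictures.
5. **Log views and marks, and have two examiners confirm matches.** Plain fins require several body marks, including a conspicuous one, because single bites look alike.
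6. **Follow known scars through bursts to see where they vanish.** No best angle has been measured.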